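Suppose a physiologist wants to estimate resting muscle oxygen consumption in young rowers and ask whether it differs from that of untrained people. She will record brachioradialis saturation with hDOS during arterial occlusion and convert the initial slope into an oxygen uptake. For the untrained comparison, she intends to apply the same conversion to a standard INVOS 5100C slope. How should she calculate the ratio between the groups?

Ordinarily one would divide one slope by the other, but that ratio mixes physiology with instrumentation. With flow stopped and haem content constant, consumption is approximately V = C × r, where C is the tissue's oxygen-binding capacity and r is the true rate of desaturation. A device infers saturation from light and reports a slope m = k × r, where k describes its response over that interval. Thus, for equal C,

m₁/m₂ = (k₁/k₂) × (V₁/V₂).

The slope ratio equals the consumption ratio only if the two k values match. On resting, healthy young forearms, k for hDOS is roughly half that for this INVOS, or less. Identical muscles would therefore appear to differ twofold or more. Neither device is established as the accurate one, and k need not stay constant across saturations, so doubling is no dependable repair.

The comparison slope must come from a matching instrument, geometry and muscle, and any borrowed value needs a pilot. Differences in fat or scattering may still distort a group comparison. She should record fat thickness and measure both groups with one hDOS probe, occluding for 3 minutes at 50 mmHg above systolic.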